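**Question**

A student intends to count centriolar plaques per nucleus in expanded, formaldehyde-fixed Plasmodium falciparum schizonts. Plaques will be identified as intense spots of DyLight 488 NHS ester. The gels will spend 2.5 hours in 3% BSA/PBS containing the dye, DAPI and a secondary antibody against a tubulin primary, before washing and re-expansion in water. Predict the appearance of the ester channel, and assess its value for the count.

**Model answer**

The count treats intensity in a nonselective stain as a map of where material is densest. That reading holds only for staining conditions known to produce it, because the medium in which a label is applied can alter the relative prominence of structures.

In this case the medium contains BSA, and the channel will chiefly show outlines of the red cell membrane, parasite plasma membrane and nuclear envelope. Plaques may be overlooked, so a low count could be misread as a failure to duplicate them. This is an empirical property of the stain, with no known mechanism, and cannot be deduced from competition for amines.

To emphasise protein-dense structures such as plaques, the student should finish the antibody labelling, wash, and apply the dye at 10 µg/mL in plain PBS. The earlier BSA block can stay. If crowded nuclei in segmented schizonts must also be delineated, a separate gel piece should be stained in 3% BSA, and its ester signal subtracted from DAPI before surfaces are built. Plaques should be counted only in the PBS piece.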